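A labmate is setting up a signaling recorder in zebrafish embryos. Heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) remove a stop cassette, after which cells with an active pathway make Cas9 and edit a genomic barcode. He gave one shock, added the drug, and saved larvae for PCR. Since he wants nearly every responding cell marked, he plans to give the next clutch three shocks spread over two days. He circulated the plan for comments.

A barcode can record a signal only in a cell that has lost its stop cassette, and one shock appears to recombine only a minority of cells. Excision is permanent, but the CreERT2 supply is probably brief. He should expect around a fifth of barcodes edited after one shock, and little gain from three far apart. Frequent mild pulses in continuous drug can bring that to around four fifths without noticeably more deaths.

I would replace his schedule. Shock at 8 hours post-fertilization (hpf) for 35 minutes at 37°C, then leave the embryos overnight in 10 µM 4-OHT at 28.5°C. At 24 hpf, put each in a PCR tube with 100 µl of that solution. With the thermocycler lid unheated, run 16 cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, renewing the drug after cycle four. Near 48 hpf, give four more hours of drug in dishes, then wash.

Deletions will be larger, so he should retain short amplicons. The evidence for this schedule is limited, and he should first compare sequenced editing and day-six survival with single-shock siblings.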